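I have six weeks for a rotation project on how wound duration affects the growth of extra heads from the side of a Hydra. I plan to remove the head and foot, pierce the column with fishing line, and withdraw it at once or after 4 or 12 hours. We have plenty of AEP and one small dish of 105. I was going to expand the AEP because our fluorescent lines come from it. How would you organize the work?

Start expanding the 105 today, and request Basel as a positive control. Both form ectopic heads after this injury. AEP is likely to score zero at every duration, which would wrongly suggest that duration is irrelevant. Checking Wnt expression would not expose the problem, because it rises in all three strains.

Amputate both ends immediately before piercing the middle of the column, and keep your three withdrawal times. Add intact animals impaled for 12 hours as a negative control, and Basel without head and foot, also impaled for 12 hours. Count ectopic tentacles per animal four days after injury, expecting fewer after immediate withdrawal than after 12 hours.

Make the first round a pilot to set your numbers. The strain evidence is limited, so include the parent stock of your fluorescent lines, and use those lines only if it responds.

Should you move on to aboral heads, thread lengthwise for 12 hours and then amputate the oral half, since its regenerating end otherwise suppresses them.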